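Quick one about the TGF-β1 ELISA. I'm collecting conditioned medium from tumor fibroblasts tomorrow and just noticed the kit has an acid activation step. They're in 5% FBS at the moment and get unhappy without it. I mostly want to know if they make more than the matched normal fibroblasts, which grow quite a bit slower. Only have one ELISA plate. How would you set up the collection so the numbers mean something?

I'd collect in low serum, subtract a medium-only blank and normalize to cell number. FBS contains latent TGF-β1 that most kits detect after acid activation, and 5% could swamp your difference.

- Use both lines at similar confluence, around 70 to 80%. Wash twice and add 0.5% FBS medium, about 1 mL per six-well well, for 24 hours. If today's medium is already on them, switch now or collect a day later.
- Keep parallel wells in fresh 5% FBS as a fallback if low serum upsets them.
- Incubate both media in cell-free wells, using the same serum lot, for your blanks.
- Spin the medium, freeze aliquots at −80 °C and count the cells in each well. Report blank-subtracted pg per 100,000 cells per 24 hours, so faster growth doesn't masquerade as greater secretion.
- Acid-activate and neutralize samples and blanks identically, just before assay, and correct for the dilution. Kit standards usually don't need activation. This measures total TGF-β1, which is what you want, as the active fraction is often undetectable.

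Save the plate until you have three independent collections. Two lines and a blank, in both sera and in duplicate, take 36 wells, plus 16 for standards. If the strips are removable, use two first to check that your samples clear the blank and fall within range.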